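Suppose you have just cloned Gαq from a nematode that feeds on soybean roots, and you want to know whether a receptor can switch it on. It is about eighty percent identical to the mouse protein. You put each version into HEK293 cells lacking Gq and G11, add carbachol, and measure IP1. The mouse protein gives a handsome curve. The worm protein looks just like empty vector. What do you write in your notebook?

Please do not write "inactive." You might try the folding chaperone RIC-8A and see nothing, then try extra M3 receptor and see nothing again. You would discard two things that may be jointly necessary. One plausible, unproven explanation is that the protein both folds poorly and couples weakly, so repairing one fault leaves the signal undetectable.

Put both in from the beginning. For 2.8 million cells, mix 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine. Two days later, stimulate 50,000 cells per well in LiCl buffer for 40 minutes at 37 °C, with up to 100 µM carbachol. Your response is stimulated minus unstimulated IP1.

This rests on few proteins, and results elsewhere are mixed, so test it yourself. Run Gαq alone, with each helper and with both, and repeat every condition without Gαq. Keep the mouse control. Believe a response that tracks dose and beats its matched control in three independent transfections. If nothing responds, look at expression and localization next.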